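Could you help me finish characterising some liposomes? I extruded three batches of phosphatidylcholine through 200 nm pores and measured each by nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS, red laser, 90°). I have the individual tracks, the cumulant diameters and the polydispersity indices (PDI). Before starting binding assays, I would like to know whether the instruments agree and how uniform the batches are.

Compare DLS with the NTA distribution in its original number weighting. Converting it to intensity with a thin-shell model looks fairer, but typically leaves the relative variance about 40% below the PDI and does little for the means. A broad batch could then pass as uniform, probably because the weight suppresses both tails.

1. Estimate the distribution from your tracks by iterative maximum likelihood. Start flat, and stop when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Sizing tracks individually usually exaggerates the width.
2. Normalise the counts at each diameter dᵢ as pᵢ = Nᵢ/ΣNᵢ.
3. Compare m = Σpᵢdᵢ with the cumulant diameter. Expect it to be equal or up to 20% lower, or 25–40% lower if PDI nears 0.3.
4. Compare the relative variance, RV = Σpᵢ(dᵢ − m)²/m², with PDI. They usually lie within 0.05.
5. Report all batches with weightings labelled, and judge uniformity from both widths.

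These tolerances are empirical and rest on limited evidence. If you clearly exceed them, run monodisperse beads on both instruments and look for aggregates.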